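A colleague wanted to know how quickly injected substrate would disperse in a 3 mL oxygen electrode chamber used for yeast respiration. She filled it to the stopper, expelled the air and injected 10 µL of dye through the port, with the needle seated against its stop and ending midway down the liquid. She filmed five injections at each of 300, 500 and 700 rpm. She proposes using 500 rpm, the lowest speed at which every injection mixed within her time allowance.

Her speed comparison is sufficient. Release height matters when drops fall through air into a small stirred volume. There, a few centimetres can shorten mixing five- to eightfold, as much as doubling speed or more, although weak stirring can erase the benefit. Such arrangements need height and speed tested together.

Here the needle ends at a fixed point inside a full chamber, so nothing falls and no feed rests on a surface. She has replicated the measurement in the working geometry. Go ahead at 500 rpm with the same needle and injection technique.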